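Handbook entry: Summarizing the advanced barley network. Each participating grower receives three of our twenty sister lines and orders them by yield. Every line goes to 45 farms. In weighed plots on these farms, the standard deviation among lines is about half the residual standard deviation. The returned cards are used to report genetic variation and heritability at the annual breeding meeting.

1. Compare replication with the expected spread, because this decides whether the usual analysis holds. Rankings understate genetic SD when it is around twice residual SD or more and farms are few, since habitual winners and losers get almost no weight. At a ratio near one half, upsets are common and 45 farms exceed the roughly 30 needed. Proceed normally.

2. Fit a Thurstonian model, fixing the normal residual variance at one and one line's mean at zero. This expresses the means m in residual SD units.

3. Invert the observed information, then find quasi-variances q minimizing the sum over pairs of [log(qi + qj) − log Var(mi − mj)]². This makes the weights nearly independent of the reference. A gentle U in q against m is ordinary.

4. Fit m = intercept + random line effect + error by REML with weights 1/q, so that precise means count more. Report the genetic SD as fitted.

5. Report Cullis heritability, 1 − v/(2 × genetic variance), with v the average prediction error variance of line differences. Expect less than weighing gives, because ranks carry less information.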